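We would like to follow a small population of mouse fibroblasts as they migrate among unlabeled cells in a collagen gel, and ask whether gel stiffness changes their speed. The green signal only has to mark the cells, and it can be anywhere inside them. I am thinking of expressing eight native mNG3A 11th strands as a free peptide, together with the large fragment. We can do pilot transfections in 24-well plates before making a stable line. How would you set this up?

Redesign the strand before you repeat it. Take the Asp-Met-Met tail, residues 14–16, off every copy, and finish each copy with one or two aspartates. Prepare both forms with the original phenylalanine 12 and with tyrosine there, so that you have four candidates.

The reason is that native repeats can add length with little light. Fused to H2B in HeLa cells, four are only around a third brighter than one. In stable expression, the best redesigned eight-copy array has some nine times the brightness of its native counterpart. The redesign also labels MDCK cells, but your pilot will have to establish the benefit in fibroblasts.

Next, give the array a fusion partner. Use H2B or the truncated solubility tag ΔSUMOstar. I would pick H2B, because nuclei are easy to track. Free arrays are much dimmer in the case of split CFP2, so I would not gamble on one here.

Then build the four candidates and a native control, all with eight copies and the same partner. Co-express the large fragment and a reference fluorophore of another color, and compare green-to-reference ratios under identical imaging settings.

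For your eight-copy constructs, I would make that comparison in small stable pools, since that is how you will use them. If you decide that four copies are enough, screen at four, using 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well of your 24-well plates. Those amounts work for up to four copies, though they may not fill every strand. Expect four redesigned copies to give slightly more than double the signal of one.

Finally, look closely at the cells with the highest expression. Length can matter here, as one optimized red strand behaves well at four copies yet aggregates at eight when abundant.

Seed your gels with cells carrying the brightest H2B array that surpasses the native control and shows no aggregates.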